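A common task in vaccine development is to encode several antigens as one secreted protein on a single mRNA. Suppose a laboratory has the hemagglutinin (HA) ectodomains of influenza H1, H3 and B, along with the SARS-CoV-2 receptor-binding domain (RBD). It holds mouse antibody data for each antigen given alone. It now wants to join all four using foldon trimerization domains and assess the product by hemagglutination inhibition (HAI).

Place B HA directly after the signal peptide, follow it with H3 and H1, and put the RBD at the C-terminus.

Antigens that work alone may seem safe to join in any order. However, a domain upstream of B HA can lower B titers despite flanking foldons and long linkers, and the neighboring HA sometimes suffers too. Influenza A HAs and the RBD remain immunogenic downstream, so they can take the later positions.

Use whole HA ectodomains, joined by foldons with glycine-rich linkers on both sides. Default to a long linker, such as 37 residues, after each foldon. Three foldons in a chain are workable.

Confirm full-length secretion, then immunize alongside the separately encoded antigens and measure HAI against every strain. Report each geometric mean titer ratio, 2^d, with its confidence interval, where d is the candidate's mean log2 titer minus the control's. If adding the RBD costs potency, supply it as a second mRNA. This check matters because the recommended order rests on limited mouse evidence with one B/Victoria strain.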